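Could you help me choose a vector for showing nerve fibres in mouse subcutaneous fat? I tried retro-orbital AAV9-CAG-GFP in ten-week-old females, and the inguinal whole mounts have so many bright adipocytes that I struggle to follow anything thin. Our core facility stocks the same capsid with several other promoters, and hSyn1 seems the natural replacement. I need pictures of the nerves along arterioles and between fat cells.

Images like yours arise because systemic AAV9 enters adipocytes as well as neurons, and CAG drives strong expression in those large cells. Switching to hSyn1 darkens the fat but can also remove most axonal labelling, including the tyrosine hydroxylase (TH)-positive and CGRP-positive fibres. That happens even though most of the nerves make synapsin, and an anti-GFP antibody cannot make up the loss.

Ask the core for AAV9-EF1α-GFP. It retains both fibre types while lighting up fewer non-neuronal cells than CAG. Deliver 1e12 vector genomes retro-orbitally, give a littermate saline, and collect tissue after four weeks. Some fat cells will still glow, so counterstain for TH and CGRP alongside GFP and follow axons where they run clear of those cells.

This preference rests on modest qualitative evidence, and not every lab sees the same pattern. In your first few animals, estimate how much of each stained population is green in bundles, beside arterioles and between adipocytes. Accept some background in return for good coverage, and revisit the promoter or capsid if either population is missing.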